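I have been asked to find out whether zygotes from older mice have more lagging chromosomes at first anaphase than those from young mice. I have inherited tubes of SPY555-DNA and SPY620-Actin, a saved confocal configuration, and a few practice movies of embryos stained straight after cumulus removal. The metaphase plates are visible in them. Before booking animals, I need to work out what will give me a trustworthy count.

A lone chromosome gives far less signal than a whole plate, so weak staining could make me score a faulty anaphase as normal. Those practice embryos still had their zona pellucida. I would expect small dyes to pass through it, yet taking it off reportedly makes labeling much stronger. That comes before extra laser power, which could disturb the very division I am scoring.

For both ages, I will watch the zona dissolve in acid Tyrode's, pull the embryos out at once, and rinse through several KSOM drops. They then get 90 minutes in oil-free KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, at 37°C in humidified 5% CO₂. I will film with both at 1:1,500.

The saved configuration may now saturate, so I need a fresh pilot on stripped embryos, with room for chromosomes to brighten as they condense.

Only one lab has described this gain, without numbers. I will check it on intact and stripped siblings at one unsaturated exposure, and keep unstained embryos of both kinds to distinguish acid injury from imaging injury.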